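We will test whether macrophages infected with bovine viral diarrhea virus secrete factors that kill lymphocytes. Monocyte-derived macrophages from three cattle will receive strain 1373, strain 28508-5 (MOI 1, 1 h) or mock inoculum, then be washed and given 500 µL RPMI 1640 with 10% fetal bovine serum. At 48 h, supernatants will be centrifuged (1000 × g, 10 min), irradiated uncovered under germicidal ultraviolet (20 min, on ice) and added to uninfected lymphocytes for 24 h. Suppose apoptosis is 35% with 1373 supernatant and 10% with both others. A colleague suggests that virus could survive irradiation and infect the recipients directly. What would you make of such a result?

Washing removes most of your inoculum, but the macrophages release new virus over 48 hours, and it stays in suspension at 1000 × g. Inactivation therefore rests on the ultraviolet step. Serum and medium absorb some light, but 500 µL in an open well is only a few millimetres deep, and 20 minutes under a working lamp should reduce infectivity by several logs. Any survivors would then have to kill an extra quarter of the lymphocytes within 24 hours. Both strains are noncytopathic, so that is unlikely. You can check by passaging treated supernatant on susceptible cells and staining for viral antigen.

What does reach the lymphocytes is a mixture of cytokines, small vesicles, inactivated virions and secreted viral proteins such as the ribonuclease Erns. The inactive 28508-5 supernatant argues against a general effect of viral material, although 1373 could produce more of it.

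I would read the result as good evidence that macrophages infected with 1373 release something that triggers lymphocyte apoptosis without needing to infect the recipients. Whether that factor is encoded by the host or the virus remains open, and pelleting the virions and depleting Erns would be useful next steps.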